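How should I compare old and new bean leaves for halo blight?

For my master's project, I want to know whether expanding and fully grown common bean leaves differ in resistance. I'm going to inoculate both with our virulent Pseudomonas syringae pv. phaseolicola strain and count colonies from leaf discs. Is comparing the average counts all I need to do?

Run an existing attenuated counterpart alongside your virulent strain at both ages. In Arabidopsis Col-0, wild-type DC3000 can miss an age difference that its coronatine-deficient mutant reveals. Labs' results are mixed, and this isn't established in bean, so check it in your plants.

Confirm equal starting counts, calculate each strain's young-minus-mature gap in mean log₁₀ CFU/cm² with a confidence interval, and test the age × strain interaction. If the attenuated strain's gap is clearly larger, report both. If both gaps are clear and similar, continue with the virulent strain alone.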